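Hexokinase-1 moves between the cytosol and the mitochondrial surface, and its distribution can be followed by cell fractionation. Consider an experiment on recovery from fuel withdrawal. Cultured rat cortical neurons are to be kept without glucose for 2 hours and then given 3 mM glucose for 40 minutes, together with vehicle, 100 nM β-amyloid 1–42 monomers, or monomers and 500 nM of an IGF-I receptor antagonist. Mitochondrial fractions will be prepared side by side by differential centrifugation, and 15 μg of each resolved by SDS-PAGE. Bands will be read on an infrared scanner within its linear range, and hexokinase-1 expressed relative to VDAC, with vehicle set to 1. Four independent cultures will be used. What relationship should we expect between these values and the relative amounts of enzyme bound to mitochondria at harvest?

Let's start with what differential centrifugation assumes. It was worked out largely on liver, whose cells break open and release their cytosol cleanly, and it needs the protein of interest to stay attached during the spins. Neurons differ because their processes can reseal into particles that trap cytosol and sediment with mitochondria. We could therefore count some free hexokinase-1 as bound.

How much would that matter? Neuronal hexokinase-1 is largely mitochondrial, so we are trapping a fraction of the smaller pool. As a rough illustration, if binding rises from 60% to 80% and we trap a tenth of the free enzyme, a true ratio of 1.33 reads as 1.28. We would need to trap much of the cytosol to hide the change.

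Does the enzyme stay attached? Its hydrophobic N-terminus anchors it well in ordinary cold, low-salt isolation buffer. Glucose-6-phosphate can release it, but homogenisation dilutes that metabolite greatly, and our samples are processed side by side.

We might also worry that treatment changes VDAC. A spurious 30% rise in the ratio would require losing nearly a quarter of the VDAC. That is implausible in 40 minutes for an abundant, long-lived membrane protein, particularly as all groups share the same starvation.

So we should expect the normalised values to track the relative amounts bound per mitochondrion at harvest, approximately proportionally and perhaps with slight compression towards 1. If monomers increase binding, their value will exceed 1, and if that effect needs the IGF-I receptor, the antagonist will bring it back towards 1.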